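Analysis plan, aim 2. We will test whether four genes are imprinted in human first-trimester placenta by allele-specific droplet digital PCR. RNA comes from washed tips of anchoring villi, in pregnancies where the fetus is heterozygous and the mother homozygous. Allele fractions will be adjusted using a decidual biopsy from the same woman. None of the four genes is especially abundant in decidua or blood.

Anchoring tips carry the maternal cells that directly touch invading trophoblast. A decidual biopsy dilutes these cells, so the adjustment can balance control genes while leaving interface genes strongly maternal, whichever allele the mother carries. Modest decidual and blood expression offers no protection.

We will therefore locate each maternally biased transcript by in situ hybridization. If bordering maternal cells express it, the droplet ratio is uninterpretable, even when trophoblast also stains. We will call imprinting only after measuring allelic bias in cultured trophoblast of confirmed fetal genotype, and otherwise report the gene as unresolved.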